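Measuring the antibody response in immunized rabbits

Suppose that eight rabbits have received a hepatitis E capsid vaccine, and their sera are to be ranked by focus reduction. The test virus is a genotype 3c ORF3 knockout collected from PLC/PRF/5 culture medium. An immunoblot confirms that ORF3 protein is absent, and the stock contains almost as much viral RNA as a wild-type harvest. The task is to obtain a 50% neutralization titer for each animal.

The telling detail is the PLC/PRF/5 producer line. Although ORF3 normally drives envelopment, these cells export the knockout efficiently and still give it a lipid coat. The blot therefore cannot establish that the capsid is exposed, and good responders may appear negative. Before adding serum, combine nine volumes of clarified stock with one of 10% sodium deoxycholate and hold at 37°C for 2 hours. Ultrafilter at a 50 kDa cutoff and measure the retained infectivity. A positive serum that neutralizes this material, but misses a mock-treated portion, demonstrates the shielding.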